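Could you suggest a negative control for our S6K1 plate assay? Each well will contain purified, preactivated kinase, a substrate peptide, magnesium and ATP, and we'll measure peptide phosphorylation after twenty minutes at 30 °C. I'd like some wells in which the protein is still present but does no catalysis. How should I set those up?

An inhibitor is the usual choice, though "present but inactive" always makes me ask what else has been lost. With an intramembrane protease, for instance, mutating a catalytic residue can remove protective binding to a partner along with cleavage, so cleavage gets undeserved credit.

To fool you that way, a second function has to feed into your measurement. In cells, one might: PF-4708671 inhibits S6K1 but also raises its Thr389 phosphorylation, possibly depleting a form that supports tubulin acetylation. Your wells have no upstream kinase to add that phosphate, and their signal is catalysis itself.

So use PF-4708671 in the ordinary way. Titrate it at your working ATP concentration, choose a dose at which the signal has bottomed out, and give the uninhibited wells the same amount of solvent.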